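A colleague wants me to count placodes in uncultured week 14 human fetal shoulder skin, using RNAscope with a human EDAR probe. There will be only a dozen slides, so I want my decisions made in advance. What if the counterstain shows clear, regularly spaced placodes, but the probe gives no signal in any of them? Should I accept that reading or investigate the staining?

I need to keep straight which gene is allowed to be blank. DKK4 is essentially undetectable in uncultured human fetal placodes despite its strength in mouse, so an empty DKK4 channel would be no surprise. My probe is for EDAR, which is highly enriched in native human placodes. If I can see the placodes and they don't stain, I should suspect the assay or the RNA.

Ordinary troubleshooting applies, then, and stimulating explants would add nothing. I'll put housekeeping and negative control probes on neighbouring sections and include the kit's control slide. If that slide fails, I'll look at the detection reagents and the run itself. If it works but the skin's housekeeping signal is poor, I'll look at RNA preservation, fixation and pretreatment. If both are good, I'll check the EDAR probe lot and its channel assignment.

I'll reserve three slides for this, fix any fault they reveal, and restain before I count.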